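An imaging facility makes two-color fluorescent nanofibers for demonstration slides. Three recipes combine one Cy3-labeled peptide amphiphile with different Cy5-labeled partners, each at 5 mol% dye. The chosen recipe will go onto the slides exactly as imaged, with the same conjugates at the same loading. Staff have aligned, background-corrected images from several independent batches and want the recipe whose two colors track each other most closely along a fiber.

Question 1. When would one arrangement of dyes be inadequate for comparing such recipes?

Answer. It would be inadequate if the images stood in for the mixing of unlabeled monomers. Moving each dye to the other partner can change the correlation, so that inference calls for both arrangements and label-free evidence.

Question 2. Does that concern affect the facility's choice?

Answer. It does not, because the labeled fibers are themselves the finished product. Any influence of the dyes on assembly will also be present on the slides and belongs in the comparison. Reversed or unlabeled versions would be materials that nobody intends to use.

Question 3. How should the staff select a recipe?

Answer. They should run the ordinary analysis. For each fiber, they subtract each channel's mean from its intensity profile to obtain g and r, then calculate C = Σgr/√(Σg² × Σr²). They compare the means and spreads, using variation between batches to judge uncertainty, and take the recipe with consistently high values.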